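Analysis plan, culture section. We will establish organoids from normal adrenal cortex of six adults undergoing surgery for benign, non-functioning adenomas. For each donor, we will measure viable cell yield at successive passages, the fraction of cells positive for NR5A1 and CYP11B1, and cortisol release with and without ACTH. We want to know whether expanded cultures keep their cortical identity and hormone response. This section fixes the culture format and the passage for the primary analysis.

All cultures will be grown in matrix-free suspension. Routine Matrigel embedding would leave little to analyse, because primary adult human adrenocortical cells grow adherently in it and most are lost at passaging. In suspension, they assemble into passageable cortical organoids that raise their cortisol output in response to ACTH. Growth is rapid until about passage three and then slows markedly, so no endpoint will depend on later expansion. We will seed 30,000 cells per well in low-adhesion 24-well plates, make the primary comparison at passage two, and complete expansion by passage three.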